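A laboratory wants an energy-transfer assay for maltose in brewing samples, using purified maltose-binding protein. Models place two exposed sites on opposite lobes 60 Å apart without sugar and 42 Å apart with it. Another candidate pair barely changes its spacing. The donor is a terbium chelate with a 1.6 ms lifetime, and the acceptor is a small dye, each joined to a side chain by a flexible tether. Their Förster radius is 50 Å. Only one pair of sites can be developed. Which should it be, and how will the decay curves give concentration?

An excited donor decays on its own at rate 1/τD and transfers energy at rate (1/τD)(R0/r)^6, where r is the separation. The fraction transferred is therefore E = 1/[1 + (r/R0)^6]. Because the rates add, the observed lifetime is τ = τD(1 − E).

Distance is a sufficient guide provided that the labels leave closure intact and R0 stays constant. Both assumptions can fail with fluorescent proteins. Their bulk may disrupt a loop, and their restricted angles can change the orientation factor κ², to which R0^6 is proportional. That is why such sensors are worth screening as circular permutants at the termini, even when those ends scarcely move.

This assay has small side-chain labels. Terbium emission is essentially unpolarised, and the tethered acceptor turns many times within a millisecond. Thus κ² averages to about 2/3 in both states, and the ordinary choice of the moving pair is right.

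1. Predict the signal. At 60 Å, E is about 0.25 and τ about 1.2 ms. At 42 Å, E is about 0.74 and τ about 0.4 ms. The stationary pair would offer almost no contrast.
2. Label the moving sites, remove free label and confirm that the protein still binds maltose. Prepare a donor-only sample as well.
3. Excite with a pulse, wait about 50 µs for prompt fluorescence to vanish, and record the decay.
4. Obtain E = 1 − τ/τD, allowing in the fit for molecules that lack an acceptor.
5. Titrate maltose and scale the gated acceptor signal between its empty and saturated values to obtain occupancy f. With maltose in excess over protein, fit f = [L]/(Kd + [L]).
6. Dilute samples into the responsive range and calculate [L] = Kd × f/(1 − f). Use standards in a matching background, and check interference from maltotriose and longer maltodextrins, which also bind.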